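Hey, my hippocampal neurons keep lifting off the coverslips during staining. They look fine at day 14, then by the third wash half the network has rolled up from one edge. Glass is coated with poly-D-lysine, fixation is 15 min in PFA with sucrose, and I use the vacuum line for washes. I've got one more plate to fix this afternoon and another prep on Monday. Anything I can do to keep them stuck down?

The vacuum is the likeliest culprit, since a mature network peels as one sheet once an edge lifts. This afternoon, use a hand pipette, add liquid slowly down the wall, and always leave the cells covered. Fix by adding an equal volume of warm, double-strength PFA/sucrose to the medium, wash in PBS with calcium and magnesium, and skip the rocker.

If they still lift, suspect the coating. For Monday, acid-clean the glass, rinse thoroughly, and coat overnight with fresh 0.1 to 1 mg/mL poly-D-lysine in borate buffer, pH 8.5. Rinse three times in water before plating. If they're forming clumps and cables by day 14, add laminin at about 5 µg/mL after the lysine and plate a little more sparsely.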